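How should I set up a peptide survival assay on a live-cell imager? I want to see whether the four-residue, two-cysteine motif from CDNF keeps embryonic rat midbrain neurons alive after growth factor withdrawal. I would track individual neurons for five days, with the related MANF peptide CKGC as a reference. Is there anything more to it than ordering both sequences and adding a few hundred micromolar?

Most people would just send off the sequences, but that usually buys peptides with free ends, and uncapped CKGC reportedly causes severe cell damage. Your reference could end up killing neurons.

The CKGC known to work is N-acetylated and C-amidated. Pretreated with dithiothreitol (DTT), it protects a human T-cell line against Fas-triggered apoptosis from about 400 μM. The capped peptide supports embryonic mouse dopaminergic neurons at just 20–50 μM, which is a more sensible starting range for your rat cultures. Request both caps on both peptides and look for them on the certificates.

Whether the uncapped CDNF motif harms cells is an open question. Before using any uncapped vial, give it alone at 10–600 μM to otherwise healthy neurons, keeping your planned preparation, base medium, density and five-day exposure. Measure ATP and dead-cell staining against vehicle with the same pH and DTT content. If viability at your dose falls below roughly 90% of vehicle, shelve it and check fresh capped material the same way.

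For your first imaging run, buy both capped and include 20 and 50 μM.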